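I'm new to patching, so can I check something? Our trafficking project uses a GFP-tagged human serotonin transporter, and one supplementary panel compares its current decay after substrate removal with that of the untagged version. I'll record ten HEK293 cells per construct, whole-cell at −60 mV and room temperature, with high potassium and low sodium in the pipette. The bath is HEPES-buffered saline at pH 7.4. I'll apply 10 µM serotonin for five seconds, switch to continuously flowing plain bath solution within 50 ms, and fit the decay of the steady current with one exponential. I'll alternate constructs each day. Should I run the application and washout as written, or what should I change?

The amplifier records how quickly current returns to baseline, whereas the panel is meant to show whether GFP alters the transporter's kinetics. Those correspond only if the transporter, rather than the disappearance of serotonin, sets the pace. At room temperature, the steady current should relax over hundreds of milliseconds as transporters complete their cycle. Exchange within 50 ms is adequate for that comparison and is the same for both constructs.

Serotonin could nevertheless outlast the switch if the cell stored it and leaked it back out. That is a real concern with lipophilic substrates such as amphetamines, which cross membranes readily and can sustain current during washout. Serotonin is polar and overwhelmingly charged at pH 7.4, however. Five seconds at 10 µM should produce little passive loading, and continuous flow removes what escapes. The dose is also near saturation and lasts long enough to establish a steady current.

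Accumulated internal substrate and sodium could alter cycling, making the decay depend on expression level. Your pipette solution works against this, since low sodium discourages rebinding at the inner face and high potassium supports the return step. A tag that merely reduces surface expression should therefore change the amplitude without appreciably changing the time constant.

A single exponential could mislead if it pooled the initial transient with the steady component, but that transient is long over by washout. Alternating constructs spreads daily variation across both groups, and ten cells each is reasonable for detecting a substantial difference in a supplementary control.

Run the application and washout as written, and fit the decay with one exponential as planned. I am confident that this is a sound comparison of the tagged and untagged transporters.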